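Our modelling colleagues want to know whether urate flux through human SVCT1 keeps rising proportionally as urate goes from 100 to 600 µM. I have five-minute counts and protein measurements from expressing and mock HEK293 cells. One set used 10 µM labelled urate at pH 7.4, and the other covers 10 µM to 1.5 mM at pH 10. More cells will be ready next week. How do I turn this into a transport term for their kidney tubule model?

Data sets like yours come about because SVCT1 needs millimolar urate to approach saturation, and that much dissolves far more readily in alkali. It is tempting to assume that dianion formation and stress left only about 40% of normal activity, and to scale the rates up accordingly. Don't do that. Five-minute urate uptake by SVCT1 is about equal at the two pH values, so the adjustment would inflate your modelled low-concentration flux roughly two and a half times.

First, convert each well to clearance by dividing its counts per milligram per minute by the medium's counts per microlitre. Subtract mock clearance for the same condition.

Second, confirm the equivalence next week, since the evidence leaves room for modest differences. Run 10 µM urate side by side in sodium-matched Krebs–Ringer buffers, with 20 mM CAPS at pH 10. Check that cells remain intact and accumulation is linear through five minutes. Calculate the alkaline-to-neutral ratio and its confidence interval. If it departs substantially from one, supply only neutral clearances measured over the soluble range.

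Third, if it is near one, multiply the alkaline clearances by total urate concentration. Clearance in µL/mg/min times concentration in µM gives pmol/mg/min. Fit v = Vmax × S/(Km + S), and identify the results as pH 10 constants. A Km around 1.5 mM will be imprecise because your series ends there.

Fourth, give the modellers v = CL × S/(1 + S/Km), where CL is neutral tracer clearance. They will need to scale it for expression in tissue. With a Km of 1.5 mM, your sixfold concentration rise would increase flux about four and a half times.

Finally, treat that curvature as provisional, because matching tracer uptake supports only a similar Vmax/Km. Measure inhibition of tracer ascorbate uptake by urate at pH 7.4, and compare the remaining fraction with 1/(1 + [urate]/Km). Expect stronger inhibition than the alkaline constant predicts, and ask the modellers to explore lower Km values too.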